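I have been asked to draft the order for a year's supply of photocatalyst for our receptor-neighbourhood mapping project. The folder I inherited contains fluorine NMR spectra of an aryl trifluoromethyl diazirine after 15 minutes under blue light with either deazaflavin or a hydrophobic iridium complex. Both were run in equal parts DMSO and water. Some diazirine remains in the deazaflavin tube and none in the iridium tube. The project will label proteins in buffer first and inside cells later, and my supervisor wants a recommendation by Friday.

The order depends on that ranking, and I don't trust it yet. The DMSO was presumably there to dissolve the iridium. Under light, deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so I could be rejecting it over a solvent we will never label in. I need to see it work in buffer.

I'll take 980 µL of PBS at pH 7.4 and add 10 µL of 10 mM diazirine, then 10 µL of 1 mM deazaflavin, both from DMSO stocks. That makes 100 µM probe and 10 µM catalyst with just 2% DMSO, which is tolerated. I'll seal the vial and sparge with argon for 10 minutes, since oxygen competes for the triplet state. Samples get 1, 2, 5 or 15 minutes at 450 nm, because finished reactions all look alike, and one stays dark.

Afterwards I'll add 4-(trifluoromethyl)benzoic acid to 100 µM and record ¹⁹F spectra. Dividing the diazirine integral near −64.2 ppm by the standard near −61.4 ppm gives R. Percentage conversion is 100 × (1 − R/R₀), with R₀ from the dark vial.

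The hydrophobic iridium gets the same treatment in 1:1 DMSO/water. I'll try both catalysts in both media and weight the buffer most, adding a water-soluble iridium analogue for a fair contest in PBS.

Evidence on the size of the solvent penalty is thin, so I can't simply correct the old numbers. Wherever conversion stalls, I'll compare absorption spectra before and after irradiation and look for the sulfone near 3.1 ppm by ¹H NMR.

Before ordering, I'll label protein in aerated buffer, where soluble iridium can win despite equal conversion. For the cell work I also need to test toxicity, which tends to favour deazaflavin, and 10 mM glutathione, which may roughly halve its conversion. Then I can recommend one.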